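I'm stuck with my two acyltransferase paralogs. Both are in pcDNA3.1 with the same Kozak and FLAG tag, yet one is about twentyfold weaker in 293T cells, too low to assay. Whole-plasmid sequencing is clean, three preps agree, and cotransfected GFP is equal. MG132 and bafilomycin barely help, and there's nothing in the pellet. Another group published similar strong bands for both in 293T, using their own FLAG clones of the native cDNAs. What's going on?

My best bet is the vector, since their clones work and your controls argue against bad DNA, transfection, degradation and aggregation. The same backbone can limit one coding sequence far more than its paralog, possibly because the 5′ UTR and coding sequence together affect translation or mRNA stability.

Request their plasmids and sequences, and compare the region between promoter and start codon. Meanwhile, move both inserts, keeping Kozak and tag unchanged, into a vector that differs there, ideally theirs. Blot all four constructs together, using two preps each and a lysate dilution series. If the gap shrinks, it depends on the vector.

Also check for other differences:

1. The coding sequences may differ, since clean sequencing only confirms your own map. If yours was codon optimized, recoding may have introduced cryptic splice sites or inhibitory structure near the start, and the native cDNA should fix it. If yours is native, compare isoforms, start sites and retained UTRs.
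2. Their tag may be placed differently. An N-terminal FLAG can be removed with a targeting peptide, so try the other end or an antibody against the protein.
3. Sample preparation may differ. If these are membrane acyltransferases, boiling can leave one stuck in the well. Try 37°C for 20 minutes, although this would not explain low activity.

If the gap persists, compare transcripts by qPCR against the shared vector 3′ UTR, using DNase-treated RNA and no-RT controls, and amplify across each full transcript. A short product suggests splicing, low RNA suggests poor production or stability, and normal intact RNA points to translation or detection.

If their clone or your new one expresses well, use it, comparing activities at matched protein levels even if that takes different vectors. If theirs is also weak, compare protocols and ask whether they used equal DNA, loading and exposures.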